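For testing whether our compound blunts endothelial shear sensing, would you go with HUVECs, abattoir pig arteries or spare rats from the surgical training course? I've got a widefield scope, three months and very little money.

I'd use HUVECs, provided you can borrow hood space and get a vial from a neighbouring lab. Monolayers image well on a widefield scope and are available whenever you need them, which matters with only three months.

1. Seed passage 2 to 5 cells in fibronectin-coated channel slides and use them at confluence. Medium and slides will be your main costs.
2. Load with 2 to 4 µM Fluo-4 AM for 30 minutes, wash, and rest for 20 minutes.
3. Pretreat with compound or vehicle for about 30 minutes, keeping it in the perfusate and DMSO at or below 0.1%.
4. Record a minute of baseline, then two minutes at 10 dyn/cm², at about two frames per second. A gravity feed works if you measure the outflow, hold temperature steady and exclude bubbles.
5. Finish with 10 µM ATP. A smaller flow response with ATP preserved suggests an effect on shear sensing, while losing both suggests toxicity or general calcium disruption. Testing 2 µM Yoda1 separately helps show whether Piezo1 is affected.

Spend three weeks getting reliable controls, then test three concentrations on five or six separate days, ideally across donor lots. Use a fresh channel for each condition because responses desensitise, and compare responder fraction and amplitude with each day as one replicate.

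The rats become the better choice if you lack culture facilities or need native endothelium, and they're your fallback if HUVECs aren't responding by week four. Opened, pinned carotids image well on widefield. Ask for unoperated vessels and check the drugs used, since prolonged anaesthesia can alter responses. Request CO₂ killing if possible, as some pentobarbital products can silence the carotid flow response despite washing, even though acetylcholine still works. Check that control arteries respond to flow itself before testing your compound. If the HUVECs work, use a few rats in the last month to confirm your result.

Pig arteries are best if you need plenty of tissue or coronary relevance, but their thick, autofluorescent walls and variable condition could eat most of your time.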